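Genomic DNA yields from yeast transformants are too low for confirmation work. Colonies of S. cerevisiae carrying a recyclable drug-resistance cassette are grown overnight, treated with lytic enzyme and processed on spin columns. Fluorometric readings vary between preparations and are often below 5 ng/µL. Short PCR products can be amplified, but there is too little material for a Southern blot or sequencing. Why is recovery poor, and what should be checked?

The likeliest cause is incomplete wall digestion, since stationary cells resist lytic enzyme. Harvest at an OD600 of about 1 to 2 and use fresh enzyme with a reducing agent for 30 to 60 minutes at 30 °C. Check microscopically that most cells burst in dilute SDS.

Also compare culture densities. Selection can leave cultures thin, especially if the cassette excises prematurely. If so, grow briefly without drug and check marker retention. Cells carrying a MAL2-driven SAT1 flipper can grow poorly in nourseothricin broth, so harvest those from selective agar. Conversely, excess cells clog columns, so respect the kit's limit.

Process an equal amount of the parent alongside. If both lyse well but yield poorly, check that ethanol was added to the wash buffer, and elute with buffer at 60 °C for five minutes.

For microgram quantities, spheroplast 10 to 50 mL, then use phenol-chloroform extraction and ethanol precipitation.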